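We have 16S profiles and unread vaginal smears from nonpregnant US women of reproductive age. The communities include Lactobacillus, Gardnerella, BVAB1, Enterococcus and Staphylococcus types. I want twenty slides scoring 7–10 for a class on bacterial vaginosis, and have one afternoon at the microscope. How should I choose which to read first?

You would be predicting a score for some organisms it wasn't built around, where adding up points can mislead. Enterococcus- and Staphylococcus-dominated communities look intermediate on paper, yet most often score 0–3, for unknown reasons.

That shift matters when you need to distinguish low from intermediate. You only want 7–10, however, and these slides go to the back of the queue under either prediction.

So translate taxa into morphotypes in the usual way. Put first the samples rich in Gardnerella or BVAB1 and poor in Lactobacillus, which generally do score high. Read down that list until you have twenty slides at 7 or above.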